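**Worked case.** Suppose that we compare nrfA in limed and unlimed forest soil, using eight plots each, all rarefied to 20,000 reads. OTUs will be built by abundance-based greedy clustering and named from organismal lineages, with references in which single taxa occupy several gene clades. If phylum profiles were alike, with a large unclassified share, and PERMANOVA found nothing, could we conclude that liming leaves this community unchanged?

Unequal sequencing depth is the familiar concern, but rarefaction has equalised it. The weak point is that one name covers divergent sequences. Such categories add opposing changes together, and where similar sequences also bear different names, classifier votes probably fragment.

Liming could thus replace one nrfA clade with another inside a phylum, or inside unclassified Bacteria, without moving either total. PERMANOVA on OTUs ignores names, but greedy clustering can merge distinct sequences, and on thin evidence obscures nrfA contrasts. We might miss a real response twice.

Before concluding anything, recluster with OptiClust at 97% and test the full table over about ten rarefactions. Determine the clade of each reference copy from the protein tree, and prefix it to every rank, so that `CladeX_Phylum` and `CladeY_Phylum` are counted apart. Reclassify, check the cutoff on held-out references, and compare the soils by clade and deepest supported taxon.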